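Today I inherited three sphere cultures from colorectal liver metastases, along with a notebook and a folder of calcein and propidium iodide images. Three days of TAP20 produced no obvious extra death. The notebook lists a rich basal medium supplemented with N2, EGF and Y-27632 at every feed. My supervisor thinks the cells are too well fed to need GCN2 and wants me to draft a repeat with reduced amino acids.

First I need to wash out the Y-27632. It can hide killing by GCN2 inhibition, and lowering amino acids would carry that problem into the repeat. A compact sphere's centre can already be short of nutrients in rich medium.

I'll allow three days for formation, wash, and split each culture into vehicle, TAP20, vehicle plus Y-27632, and TAP20 plus Y-27632. Provided withdrawal leaves the spheres healthy and similarly sized and packed, I'll compare each drug arm with its own vehicle at 72 hours. For centres and rims separately, corrected propidium iodide signal equals integrated density − (object area × mean background). Killing only without the supplement indicates masking, and I'll confirm apoptosis by cleaved caspase-3. Findings elsewhere are sparse and inconsistent, so both pairs are needed.

Because the response seems to require working TP53, I'll genotype the cultures and run a responsive wild-type control. Persistent negatives call for checking that TAP20 prevents ATF4 induction during starvation. Glutamine restriction stays a side experiment, as some labs see killing and others protection. For now, sensitivity is undetermined.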